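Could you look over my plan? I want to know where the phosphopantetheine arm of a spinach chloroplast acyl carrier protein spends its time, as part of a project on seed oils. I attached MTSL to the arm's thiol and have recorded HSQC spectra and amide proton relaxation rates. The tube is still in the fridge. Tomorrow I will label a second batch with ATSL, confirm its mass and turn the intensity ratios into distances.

Those distances could come out too long. ATSL's slightly different head group can restrict the arm in two long-lived states, splitting your most informative peaks despite a single mass. Dividing by one component would roughly double the ratio. Evidence for this is limited, but you already have a closer reference in the fridge.

Once all paramagnetic measurements are finished, add fivefold excess ascorbic acid to that tube and leave it for two hours at 25 °C. Recheck the pH, wait until recovered peaks stop growing, and repeat your measurements. Confirm single peaks against a holo spectrum.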